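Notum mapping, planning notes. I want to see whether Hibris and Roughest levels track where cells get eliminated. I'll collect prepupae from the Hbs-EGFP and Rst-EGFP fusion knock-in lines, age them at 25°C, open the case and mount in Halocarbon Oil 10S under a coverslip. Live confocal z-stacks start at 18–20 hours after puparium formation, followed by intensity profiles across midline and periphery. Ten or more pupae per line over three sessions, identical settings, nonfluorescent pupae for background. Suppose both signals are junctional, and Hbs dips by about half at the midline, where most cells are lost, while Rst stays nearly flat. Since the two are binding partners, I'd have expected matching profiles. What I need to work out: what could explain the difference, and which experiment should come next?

Let's follow the signal from gene to pixel. Each protein is transcribed, translated, delivered to junctions, retained and eventually removed. Binding mainly affects the last steps, and nothing requires the two genes to be expressed equally. Hbs and Rst bind across neighbouring cells, Rst can also bind Sns, and Hbs can bind Kirre. We are imaging bound and unbound protein together, so Rst could stay flat while Hbs, and perhaps the number of complexes, falls.

Could EGFP create the difference? A tag can alter trafficking or stability, but these knock-ins retain their native regulatory setting, and both products reach junctions. We would need the tag to cause a twofold regional change, or erase one, whereas a uniform change in brightness or stability would leave the profile's shape intact. That is possible but unlikely, and gives us no good reason to distrust the map.

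Next, the light has to leave a curved tissue and become an intensity profile. Depth or differences in junction density could distort that profile, but should affect both lines similarly. Flat Rst argues strongly against a shared artefact large enough to halve Hbs. Measuring intensity per junction length will keep that comparison clean.

So our likeliest reading is that the partners are regulated differently, with Hbs locally lower through reduced expression or faster turnover, and Rst maintained independently. Low Hbs tracks elimination, but we have not yet shown that it causes it. Next we should make marked hbs RNAi clones in the periphery and raise Hbs at the midline, then follow elimination live against control clones. If low Hbs promotes loss, the first should increase it and the second reduce it. Doing this in the Rst-EGFP background also tests whether junctional Rst depends on Hbs, while hbs RNA in situ would help separate expression from turnover.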